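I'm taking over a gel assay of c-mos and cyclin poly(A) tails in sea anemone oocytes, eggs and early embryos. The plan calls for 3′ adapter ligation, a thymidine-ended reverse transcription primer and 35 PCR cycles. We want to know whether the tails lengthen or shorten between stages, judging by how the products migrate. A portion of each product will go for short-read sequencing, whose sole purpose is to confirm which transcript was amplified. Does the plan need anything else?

Run it as written, with all stages processed in parallel. I'll put the products side by side on a gel with a ladder and read the direction of each shift. For the identity check, I'll align the UTR portion of the reads to the genome and make sure each product maps to the intended gene.

I did pause over the combination of these transcripts and this protocol. It yields about as much uridine as adenosine at the first tail position, much more than other methods give, and the workflow is the likeliest source of the excess. Anyone making a claim about tail composition would need stage-matched libraries prepared another way.

Our reads, however, only have to name the transcript. The UTR does that regardless of which bases follow it, so real and spurious uridine would lead to the same identification. The biological answer comes from the gel, and the direction of a length change is a suitable use for these products.

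I'll order the primers and go ahead without an additional library.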